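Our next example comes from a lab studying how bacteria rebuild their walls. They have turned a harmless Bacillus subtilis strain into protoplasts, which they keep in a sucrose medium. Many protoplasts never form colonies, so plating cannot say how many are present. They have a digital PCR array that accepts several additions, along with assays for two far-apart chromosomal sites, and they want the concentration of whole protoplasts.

Load the protoplasts first, in their protective medium, then add the PCR mix, and finish with oil. Think about what would happen if you stirred everything together as usual. A cell without a wall loses its osmotic support, perhaps meets detergent, and can burst in the tube. Its DNA fragments go to separate wells, and that cell vanishes from your count. Speed merely trims the time available for damage. Once you have confined the cell, though, bursting leaves both sites together.

So partly fill the wells, aiming for one protoplast per ten wells. Top up with mix concentrated enough to end at 1x, seal at once, and cycle.

Now take the fraction of wells negative for both sites, divide by the product of the fractions negative for each, and take the natural logarithm. That is cells per well. Divide by the suspension volume per well and correct for dilution.

We are borrowing this from gonococci, and the benefit for protoplasts needs testing. Confirm that your medium permits amplification, look for washout, and compare against a premixed aliquot.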